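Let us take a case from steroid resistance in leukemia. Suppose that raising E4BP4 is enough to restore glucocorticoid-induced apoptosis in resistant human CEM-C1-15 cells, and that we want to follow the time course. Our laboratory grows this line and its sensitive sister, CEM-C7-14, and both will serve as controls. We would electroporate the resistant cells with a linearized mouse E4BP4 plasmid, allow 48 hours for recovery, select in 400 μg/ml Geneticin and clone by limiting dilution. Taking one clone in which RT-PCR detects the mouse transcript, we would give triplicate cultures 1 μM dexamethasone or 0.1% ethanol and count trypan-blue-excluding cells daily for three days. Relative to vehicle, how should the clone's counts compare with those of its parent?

We should see the clone's viable counts fall progressively below those of its vehicle cultures, while the parent's stay close to theirs. Glucocorticoid killing in CEM cells requires new gene expression and begins after a lag, so we expect little difference at 24 hours, a clear gap at 48 and a large deficit by 72. The clone should thus resemble CEM-C7-14, although the extent of killing will depend on how much E4BP4 it makes.

We might wonder whether a single clone could mislead us through a quirk of its integration site or of selection. The likeliest quirk is a changed growth rate, which we largely allow for by comparing each line with its own ethanol control. Chance recovery of sensitivity would matter if we were trying to prove that E4BP4 is sufficient, but we have assumed that here, and it would push the counts in the same direction. By day three, then, we expect few dye-excluding cells and many blue ones in the treated clone, while the treated parent keeps growing.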